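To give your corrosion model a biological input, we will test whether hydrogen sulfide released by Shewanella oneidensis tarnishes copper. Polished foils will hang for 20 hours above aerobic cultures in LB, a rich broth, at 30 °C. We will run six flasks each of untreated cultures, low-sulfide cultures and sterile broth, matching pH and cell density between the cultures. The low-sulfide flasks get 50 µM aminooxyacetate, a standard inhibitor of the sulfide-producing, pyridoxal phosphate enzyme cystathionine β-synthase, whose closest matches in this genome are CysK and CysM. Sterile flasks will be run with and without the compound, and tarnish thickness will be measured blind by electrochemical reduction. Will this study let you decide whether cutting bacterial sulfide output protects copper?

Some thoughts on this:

Copper tarnishes readily in traces of hydrogen sulfide, so 20 hours is a reasonable exposure, and aerobic cultures can release the gas from cysteine in LB. Humidity and any direct effect of the compound are covered by your sterile flasks. Ammonia from the broth could also attack copper, but matching pH and cell density should keep it broadly similar between cultures.

The comparison then rests on the treated flasks really being low in sulfide. Aminooxyacetate earned that reputation in animal cells, where cystathionine β-synthase is a major source. CysK and CysM resemble that enzyme, but they are cysteine synthases, whose normal job is to combine sulfide with O-acetylserine. They consume sulfide, although they can release some from cysteine as a side reaction. Inhibiting them could therefore leave output unchanged or even raise it.

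Could the compound work anyway? It attacks pyridoxal phosphate enzymes broadly, so it might inhibit the cysteine-degrading lyases and aminotransferases that do contribute to sulfide release. But nothing in your design shows that 50 µM reaches and suppresses those enzymes for 20 hours, especially as keto acids such as pyruvate trap aminooxyacetate as oximes. Equal growth would not tell you either.

If the foils tarnished equally, I might conclude that cutting sulfide does not protect copper, when sulfide had never been cut. If the treated foils tarnished less, I still could not tie that to a known fall in sulfide. Six flasks and blind measurement improve precision but resolve neither ambiguity.

As it stands, the study would not let me decide. I am confident that the inhibitor's rationale is unsound here, though its net effect could go either way. First measure cumulative headspace sulfide in foil-free flasks, with and without it, using a zinc acetate trap and methylene blue assay. Hang the foils once you have a substantial, verified reduction, and if aminooxyacetate cannot deliver one, substitute a mutant lacking the main cysteine-degrading enzymes, checked in the same way.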